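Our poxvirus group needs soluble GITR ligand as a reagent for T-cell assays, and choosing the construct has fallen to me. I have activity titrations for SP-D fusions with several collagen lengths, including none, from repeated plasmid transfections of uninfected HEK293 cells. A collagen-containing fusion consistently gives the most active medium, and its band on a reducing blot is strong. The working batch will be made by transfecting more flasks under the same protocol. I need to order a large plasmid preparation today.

A collagen-containing SP-D winner makes me pause over when such rankings mislead. The trouble arises when plasmids are screened in poxvirus-infected cells and the chosen gene is then moved into the viral genome. Expression of collagen designs can drop at that step, enough for a collagen-free fusion with a linker to win instead. If we were making a vector, I would build both viruses and judge their output.

Here, though, the batch comes from the same plasmid, cells and transfection protocol as the test samples. The gene never enters a virus. My titrations already measure what we will harvest, including both the amount secreted and how well it works. Carrying a second construct forward would guard against a step we are not taking.

That leaves the ordinary checks. I will make sure that the curves were compared at a common signal below the plateau and that the plasmid has been sequence-verified. Then I will order the collagen-containing winner, transfect the flasks and titrate the pooled medium against a retained sample before handing it out.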